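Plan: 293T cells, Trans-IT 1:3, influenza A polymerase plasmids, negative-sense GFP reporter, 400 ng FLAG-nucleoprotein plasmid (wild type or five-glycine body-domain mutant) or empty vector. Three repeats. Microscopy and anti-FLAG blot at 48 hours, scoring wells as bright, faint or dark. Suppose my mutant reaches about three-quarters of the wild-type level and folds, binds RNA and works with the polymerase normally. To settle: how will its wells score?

Let's start with what makes a well green. The negative-sense reporter cannot be translated directly, so the polymerase has to transcribe it, and on a template this long that requires nucleoprotein. We have assumed that the mutant folds, binds RNA and works with the polymerase normally, which leaves its abundance as the only difference from wild type.

Could a quarter less protein drop us a whole category? Nucleoprotein coats the template cooperatively, so output need not follow its level linearly. However, 400 ng of plasmid in readily transfected 293T cells should give a plentiful supply, and we would need a several-fold loss of GFP to call a well faint by eye. If nucleoprotein is in excess, we lose almost nothing. If output is proportional, we keep about 75%, and even a squared dependence leaves roughly 55%. Getting to faint would require an unusually steep threshold, and nothing here suggests one.

We should also ask what our scoring can hide. GFP is stable and accumulates over 48 hours, and three visual categories will merge modest differences. That limits us to saying that the mutant supports substantial activity, since matching scores cannot establish identical rates.

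So we expect the mutant wells to score bright, like wild type, in all three repeats, with the empty-vector wells dark. The anti-FLAG blot should show a slightly weaker mutant band, although even that difference may be hard to see by eye.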